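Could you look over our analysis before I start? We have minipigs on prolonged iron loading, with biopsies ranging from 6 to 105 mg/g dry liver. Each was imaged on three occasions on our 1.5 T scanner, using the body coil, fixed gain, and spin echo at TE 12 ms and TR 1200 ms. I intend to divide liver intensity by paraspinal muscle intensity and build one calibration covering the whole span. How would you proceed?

Use the ratio as you intend. A muscle reference can cost precision on a stable scanner when TR is short, especially below about 34 mg/g. You acquired at TR 1200 ms, where that penalty is not expected and the reference may help slightly. Together with TE 12 ms, it suits your wide range.

1. On a central slice, average about 10 × 10 mm of homogeneous liver, avoiding vessels and artifacts. Divide by the mean of a matching muscle region to obtain R.

2. Fit ln(iron) = a + b × R. Account for the three visits with a random effect for pig, and let residual variance change with R.

3. Calculate iron as exp(a + b × R).

4. Refit without each pig and plot how far its predictions fall from biopsy, in percent. Individual errors of a quarter to a third would be unsurprising, but that expectation rests on little evidence, so report your own.

Keep a phantom log, and check that your darkest livers remain above background, since they approach the top of the usable range.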